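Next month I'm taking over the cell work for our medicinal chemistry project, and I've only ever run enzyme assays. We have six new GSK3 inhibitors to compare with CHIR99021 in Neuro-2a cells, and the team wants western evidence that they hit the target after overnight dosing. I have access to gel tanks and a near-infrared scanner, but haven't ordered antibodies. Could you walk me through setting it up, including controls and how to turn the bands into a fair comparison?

I'd compare dose responses for loss of phosphorylation on a GSK3 substrate, with β-catenin accumulation as confirmation. Order rabbit phospho-CRMP2 (Thr514), mouse total CRMP2, β-catenin and total GSK3α/β antibodies, all validated on mouse samples, plus 680 and 800 nm secondaries and a total protein stain. Phospho-glycogen synthase (Ser641) is a good fallback. Skip GSK3β phospho-Ser9, which mainly reports upstream signalling.

- Pilot with CHIR alone at 2 and 16 hours, and run a lysate dilution series to find the linear range.
- Seed about 300,000 cells per well in six-well plates. Next day, dose at 0.01, 0.1, 0.3, 1, 3 and 10 µM, keeping DMSO at 0.1%. Check viability in parallel.
- Lyse in cold RIPA with protease and phosphatase inhibitors, measure by BCA, and load about 20 µg. Put DMSO and 10 µM CHIR controls on every gel.
- Transfer to low-fluorescence PVDF, scan total protein, block, and probe phospho and total CRMP2 together overnight at 4 °C, starting at 1:1,000.

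Express phospho/total CRMP2 relative to that gel's DMSO, and fit IC50s from three independent experiments, reporting maximum inhibition too. Normalise β-catenin and GSK3 to the total protein stain. Prolonged CHIR can lower total GSK3α and GSK3β, so don't use them as loading controls or require them to match DMSO. Your pilot will show whether this happens in Neuro-2a. The new compounds may differ, so don't rank them by it.

These readouts show pathway inhibition. If the team wants evidence of direct binding, add a cellular thermal shift assay.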